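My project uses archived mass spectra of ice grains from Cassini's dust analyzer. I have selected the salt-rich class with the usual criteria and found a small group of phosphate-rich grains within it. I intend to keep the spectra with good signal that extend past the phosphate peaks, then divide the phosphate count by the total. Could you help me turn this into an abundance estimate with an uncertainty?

Sort by trigger mode before you divide. When Na⁺ reaching the multiplier starts a recording, the sodium line itself is missing. Cluster peaks keep chloride- and carbonate-rich grains in your class, but phosphate-rich grains appear to be left out. Your proposed cuts cannot repair a gap at low mass.

Read the modes from the metadata and calculate the impact-triggered fraction f, which should be roughly a third. Finding all k phosphate spectra in that group has a chance probability of f^k. Use a binomial tail if there are exceptions.

If the link is strong, take both numerator and denominator from impact-triggered spectra alone, and quote an exact binomial interval. Expect the share to nearly triple. Use that subset for subtype ratios too, and test your conclusions against the unrestricted share as a conservative figure.

Support for this explanation is slim, and you will overshoot if phosphate grains favor impact triggering. Try reclassifying complete spectra with everything through Na⁺ removed, and look for peaks at 125, 165 and 187 u in ion-triggered spectra filed elsewhere.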